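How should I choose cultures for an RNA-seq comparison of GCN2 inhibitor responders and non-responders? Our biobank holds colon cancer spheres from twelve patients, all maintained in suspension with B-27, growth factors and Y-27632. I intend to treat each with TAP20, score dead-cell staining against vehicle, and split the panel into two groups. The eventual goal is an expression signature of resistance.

Most people would screen once in maintenance medium and call the survivors resistant. But Y-27632 abolishes the core death TAP20 causes in floating patient colon spheres, so responders could land in your resistant group and distort the signature. Establish the labels first.

Grow every culture with and without Y-27632, keeping nutrients unchanged. Seed 3,000 cells per well in 96-well ultra-low-attachment plates, let spheres form for three days, then give each set vehicle or 5 µM TAP20 for 72 hours. Stain live and dead cells and compare treated cores with vehicle cores from the same medium.

Next, compare the vehicle arms for viability, growth and compaction, since withdrawal can stall growth and hide a response too. For cultures that need Y-27632 after dissociation, try washing it out before dosing.

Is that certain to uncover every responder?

No. The evidence covers few cultures and one inhibitor, and results differ between labs, which is why you check each of yours. Washout in particular may not restore killing. Nobody knows which medium better reflects the tumour, either.

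For cultures negative both ways, confirm in monolayers that TAP20 blocks starvation-induced ATF4, and include HCT116 or LoVo spheroids grown without Y-27632 as responsive controls. Check TP53 as well. Colon cancer lines need it functional for this killing, although it isn't an established predictor in patient spheres. Don't use glutamine restriction as a tiebreaker, because labs disagree on whether GCN2 inhibition kills or protects starved cells.

Now assign the groups. Cultures killed in both media are responders. Those killed only without Y-27632 are responders in that condition, with both results recorded. Those negative with it, and untested, dying or stalled without it, are undetermined and stay out of the signature. Reserve your comparison group for cultures negative in both media with working controls, and label it "no killing at 5 µM for 72 hours".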